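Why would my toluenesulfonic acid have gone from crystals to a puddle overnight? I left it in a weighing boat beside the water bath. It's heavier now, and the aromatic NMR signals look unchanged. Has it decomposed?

No, it has almost certainly just absorbed water. Toluenesulfonic acid, even as the usual monohydrate, is hygroscopic enough to dissolve itself in the humid air beside a water bath. That explains both the extra weight and the unchanged aromatic signals.

What to do depends on how much you need it:

1. For a small amount, put it in the acid waste and weigh out fresh crystals. The puddle is corrosive, so wear gloves and eye protection.
2. For aqueous chemistry, rinse it all into your flask and use the original weight to calculate the moles. If you didn't record that, titrate a portion with standard NaOH.
3. To recover the solid, transfer it to a glass dish and dry it to constant weight in a vacuum desiccator over fresh desiccant, seeding if it stays syrupy. The monohydrate (190.22 g/mol) melts at about 103 to 106 °C.

Next time, weigh it just before use or keep it in a capped vial.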